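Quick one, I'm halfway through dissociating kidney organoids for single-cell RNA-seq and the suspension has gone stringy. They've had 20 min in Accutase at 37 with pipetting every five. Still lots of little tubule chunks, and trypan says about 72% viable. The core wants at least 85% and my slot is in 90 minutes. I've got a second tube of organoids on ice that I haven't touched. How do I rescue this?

Get it out of the Accutase and add DNase, because the strings are DNA from dead cells. Top up with cold medium containing 2% BSA or 10% serum, spin at 300 g for 5 minutes, and remove the liquid carefully, as stringy pellets lift easily. Resuspend in 1 mL of HBSS with calcium and magnesium, without EDTA, plus 100 µg/mL DNase I. Give it 5 minutes at room temperature, mixing gently with a wide-bore tip.

Pass it through a pre-wetted 40 µm strainer and put the single cells on ice. Keep the chunks, or you will lose much of your tubular epithelium. Rinse them off the strainer, wash in PBS, and give them 5 to 8 minutes in TrypLE at 37°C with one gentle trituration. Quench, strain and count both fractions, pooling them if viability is similar.

If you are still below 85%, use a magnetic dead cell removal kit, which takes about 30 minutes and may cost half your cells. Without one, two spins at 200 g for 5 minutes will clear debris and some dead cells, but may not close the gap. Ask the core now whether they have a kit or a free sorter, and whether they would accept a clean sample at 80%.

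Leave the second tube on ice until that count, about 30 minutes from now. If viability is under 75% with no cleanup available, or cells are scarce, start it straight away. Mince the organoids, digest in Accutase with DNase and a few millimolar magnesium, and move released cells into cold quench every 5 minutes so that only chunks keep digesting.

Reserve the last 20 minutes for two washes in PBS with 0.04% BSA, since DNase and EDTA can interfere with library preparation. Strain again and aim for about 1,000 cells per µL if this is 10x. If neither tube passes, ask about fixing the cells for a compatible assay later.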